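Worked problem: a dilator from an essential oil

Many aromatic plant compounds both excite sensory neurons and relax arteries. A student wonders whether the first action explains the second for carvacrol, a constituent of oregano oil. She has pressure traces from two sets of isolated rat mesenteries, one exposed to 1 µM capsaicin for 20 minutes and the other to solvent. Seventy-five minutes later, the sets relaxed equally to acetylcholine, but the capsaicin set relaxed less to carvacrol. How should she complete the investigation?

She must first learn whether the treated vessels can still make nitric oxide (NO). The calcitonin gene-related peptide (CGRP) liberated during desensitization acts on endothelium, reducing stimulated NO within 15 minutes and nearly eliminating it by an hour. Equal acetylcholine responses offer no reassurance, because newly recruited prostanoids join persisting hyperpolarization to preserve the total.

Her most informative experiment removes both of these supports. Companion beds receive 10 µM indomethacin for 15 minutes and continuously thereafter, followed by 70 mM KCl in place of equimolar sodium, and a one-minute pulse of 100 nM acetylcholine. She tests before capsaicin and at 75 minutes, with solvent controls on the same schedule. Potassium alone would leave prostanoids operating, and its stimulation of nerves is the reason for separate beds.

A two-minute pulse of 300 nM SNAP follows. If the muscle answers this NO donor despite a diminished acetylcholine response, she has an endothelial treatment effect to report, and those beds stay in the analysis.

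She then returns to phenylephrine and measures carvacrol dilation with and without nitro-L-arginine (100 µM, 45 minutes or longer). Indomethacin remains necessary because prolonged NO blockade itself recruits prostanoids. With both drugs aboard and comparable tone, solvent-group percentage relaxation minus capsaicin-group percentage relaxation gives the relevant difference. A positive value supports a neural contribution. A value near zero leaves NO loss as a sufficient explanation, without excluding a serial pathway involving nerves and NO.

Independent support should come from 300 nM CGRP(8–37) without capsaicin, or from sham-controlled denervation of the superior mesenteric artery with topical 10% phenol seven days beforehand. Phenol also harms sympathetic nerves, and success means losing capsaicin dilation while retaining CGRP dilation.

Her present traces establish only a "capsaicin-sensitive" response, attributable to nerves or endothelial NO. Because this problem was characterized in male rat mesentery by one laboratory, other vessels and agonists require their own checks.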